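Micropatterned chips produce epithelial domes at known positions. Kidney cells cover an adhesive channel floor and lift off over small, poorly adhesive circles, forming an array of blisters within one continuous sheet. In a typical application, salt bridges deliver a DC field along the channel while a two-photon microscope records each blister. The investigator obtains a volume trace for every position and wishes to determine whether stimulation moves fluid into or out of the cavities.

Stop the sheet from migrating before interpreting any trace. Patterning fixes where a dome forms, but the cells around it can still move collectively along the field. This electrotaxis can deflate a dome that would otherwise inflate, probably by damaging its rim. Because the whole array experiences the field, averaging across positions preserves the wrong sign.

1. Titrate the PI3K inhibitor LY294002 on flat monolayers at the working field, aiming for near-zero velocity along it. Begin near 25 µM, noting that 50 µM can reverse movement. Blebbistatin is unsuitable because wall relaxation itself increases inflation.
2. Remove silicone stencils, which can absorb the inhibitor. If the chip contains silicone, confirm the dose in the assembled device. Pretreat for one hour and maintain that concentration in the perfusate.
3. Prepare stimulated and sham chips, each with and without drug. Start at 7.5 V/cm, allowing one hour for baseline, four for stimulation and three for recovery.
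4. Collect stacks at 1 µm spacing, no more than ten minutes apart, including the cells between domes. Express each volume relative to its baseline.
5. Verify stalling at every position. While blind to volume, derive a speed cutoff from sham motion and apply it to all chips. Use only domes with nearly stationary surroundings to infer transport, and list the remainder separately.
6. Compare the accepted stimulated domes with drug-treated shams. Graph volume change against local speed for all domes, and test whether an ion transport blocker such as bumetanide weakens inflation.

Inflation should emerge as movement subsides, since field-driven flow appears to enter a lumen regardless of which cell surface lines it. Continued deflation indicates outward transport only when motion and leakage have been ruled out. Support is limited to one cell line and one inhibitor, which may alter transport itself, so the assay supports a direction without establishing a rate.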